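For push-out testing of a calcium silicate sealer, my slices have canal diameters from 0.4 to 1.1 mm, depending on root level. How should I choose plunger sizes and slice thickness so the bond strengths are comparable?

Keep the plunger at about 75 to 85% of each slice's smaller canal diameter, and use one thickness throughout, 1.0 ± 0.1 mm. Tips of 0.3, 0.35, 0.4, 0.5, 0.6, 0.7 and 0.85 mm will roughly cover your range. If slices crack, use 1.5 mm for all, watching that the thinnest tips don't bend.

Measure both faces and the actual thickness, center the plunger under magnification and push from apical to coronal at 0.5 mm/min over a hole slightly wider than the filling. For MPa, divide peak load in newtons by π(R + r)√(h² + (R − r)²), with radii R and r and thickness h in millimeters.

Compare within root levels, include tooth as a random effect, exclude oval canals and record failure modes.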